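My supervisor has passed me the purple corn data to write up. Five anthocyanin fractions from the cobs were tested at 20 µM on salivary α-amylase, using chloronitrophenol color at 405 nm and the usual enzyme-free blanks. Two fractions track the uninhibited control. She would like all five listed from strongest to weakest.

I can't put those two last yet. Even purified black carrot pigments can boost apparent product release and disguise inhibition after blanking. Labs report mixed results, and corn may differ, so I'll check directly.

I'll give the calorimeter one shot of enzyme, to 5 nM, into 1 mM substrate (S0), with and without each fraction at 100 µM, then 20 µM. Once each reaction ends, rate equals S0 times baseline-corrected power divided by total heat. If only calorimetry shows slowing at 20 µM, it sets my order.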